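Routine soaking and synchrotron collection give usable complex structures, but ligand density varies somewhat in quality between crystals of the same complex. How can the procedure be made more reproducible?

Some variation is normal, and most of it comes from differences in occupancy. The most useful change is usually to transfer crystals into a premixed soak containing stabilizing solution, ligand and cryoprotectant. This fixes the concentration and prevents ligand washing out before cooling.

Aim for at least ten times the Kd, typically 1 to 5 mM for leads or 20 to 50 mM for fragments, with DMSO fixed at around 5 to 10%. Use single-use stock aliquots, check for precipitate, and keep drops sealed at one temperature. Compare 30 minutes, three hours and overnight once, then adopt a time comfortably beyond where occupancy levels off.

Choose crystals of similar age and size, ideally 50 to 100 µm, since thick ones equilibrate slowly. Microseeding helps make them uniform. Keep the time from loop to nitrogen short, collect at a consistent dose of a few MGy or less, and process everything through one pipeline.

Collect three crystals per complex and record resolution, refined occupancy and ligand B-factors relative to nearby residues. If density quality tracks resolution, work on handling and cryoprotection. If it varies at similar resolution, work on the soak. For poorly soluble compounds that remain erratic, co-crystallization is usually more dependable.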